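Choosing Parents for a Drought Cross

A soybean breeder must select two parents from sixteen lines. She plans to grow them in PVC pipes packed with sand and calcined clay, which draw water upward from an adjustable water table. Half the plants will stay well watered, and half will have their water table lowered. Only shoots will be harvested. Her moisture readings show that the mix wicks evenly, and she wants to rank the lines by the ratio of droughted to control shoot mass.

Every ratio depends on a healthy control, so fit each pipe with an open-bottomed polyethylene sleeve before filling it, although no roots will be collected. Soybean in bare PVC can be stunted and shallow-rooted even when well watered, which could mislead the choice of parents. The evidence comes from one growing system, and the cause is unknown. Omit sleeves only after comparing shoot mass and rooting depth in replicated lined and unlined pipes.

Before ranking anything, also raise soybean to maturity in the intended clay product. A mix that wicks evenly can still cause necrotic leaves and early death.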